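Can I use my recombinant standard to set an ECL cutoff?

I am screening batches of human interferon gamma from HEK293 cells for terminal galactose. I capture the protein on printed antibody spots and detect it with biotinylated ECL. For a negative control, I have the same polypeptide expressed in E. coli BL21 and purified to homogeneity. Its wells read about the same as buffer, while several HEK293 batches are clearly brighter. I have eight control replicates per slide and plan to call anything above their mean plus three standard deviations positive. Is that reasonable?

Best answer: Your standard comes from E. coli BL21, which does not glycosylate it, so it has no glycans for a lectin to recognize. Your plan is sound.

The host matters because yeast-made controls can mislead. A yeast glycoprotein showing only high-mannose N-glycans can bind the galactose lectins ECL, GSL-1 and EEL, and its ECL and GSL-1 signals can exceed those of a galactosylated form. A cutoff based on it then hides real positives. The evidence is narrow, mannose cross-reactivity is an unproven explanation, and results are mixed between labs, so anyone choosing a control should check it against buffer. Yours has no mannose and already reads at background.

Go ahead with the usual procedure:

1. Use a capture antibody against an unmodified peptide epitope, and oxidize and block its glycans so that ECL does not bind the antibody itself.

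2. Prepare the standard and the batches identically. If associated glycoproteins are a concern and the epitope tolerates it, boil in 0.5% SDS for ten minutes, then dilute into nonionic detergent.

3. Confirm equal capture with a second antibody against interferon gamma. A dark control spot is only informative if there is protein on it.

4. Run a dilution series and compare batches where signal still rises with input, since saturation can lower signal and change rankings.

5. On each slide, calculate the cutoff as the mean of your eight control wells plus three times their standard deviation. Batches above it are ECL-positive.

6. Before reporting that binding as galactose, confirm that it falls after β1-4-galactosidase treatment, with a mock digest alongside and capture rechecked. Mass spectrometry is an alternative confirmation.

You have no reason to replace the E. coli standard or to adjust the cutoff it gives you.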